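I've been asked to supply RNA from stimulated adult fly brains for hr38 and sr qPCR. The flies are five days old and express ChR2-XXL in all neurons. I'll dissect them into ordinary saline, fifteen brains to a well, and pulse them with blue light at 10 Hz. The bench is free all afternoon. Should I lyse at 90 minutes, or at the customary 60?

There is only one harvest, with its time set by habit, and habit can cut off a slow responder before it shows anything. Microbiologists meet this when the zone around an antibiotic disk looks clear overnight but holds colonies by 40 hours. Dissected fly brains have their own version: in high KCl, activity genes are only weakly induced at an hour, and the harvest belongs at about 90 minutes.

That would concern me if dissection were enough to produce the lag. It isn't. Dissected brains driven by light reach in 60 minutes roughly the marker levels that KCl gives in 90. Mine are driven by light in ordinary saline, so the customary time fits them.

I'll lyse at 60 minutes, with the usual unlit and freshly dissected controls, and use hr38 as the main marker.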